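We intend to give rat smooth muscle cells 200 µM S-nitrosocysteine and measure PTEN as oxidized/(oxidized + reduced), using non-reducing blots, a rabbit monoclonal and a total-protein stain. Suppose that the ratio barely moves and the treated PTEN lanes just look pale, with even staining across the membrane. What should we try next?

People would first blame loading or transfer, but even staining argues against both.

You'd be depending on one binding site surviving a chemical change. When such a site is unavailable, conversion looks like disappearance. Hybrid fly ovaries can seem to lack germ cells simply because the antibody misses one parent's version of the marker. Your pale lanes could likewise hold plenty of oxidized PTEN, which you'd mistake for degradation or no response.

S-nitrosocysteine has this effect with at least one monoclonal, probably by masking the epitope. Before raising the dose, split treated and untreated lysates among vehicle, 20 mM DTT and 20 mM ascorbate for 30 minutes at 25°C. Restoration by DTT would show that the protein remains, and failure with ascorbate would favour a disulfide. Then replace the ratio with percent loss of the reduced band against untreated cells, normalized to your stain.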